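A hasty reader of flow cytometry plots might decide that mouse immune cells lack the protein LRRK2. With a stain that works on human cells, they can look just like cells missing the gene. They do contain it, probably in amounts too small for that method.

A weakened bacterial CRISPR defence invites the same error. It may give no protection against phage plaques, probably because repeated infection overwhelms it, and yet still reject plasmids. The mechanisms differ, but each test suits a strong responder and scores a weak one as zero.

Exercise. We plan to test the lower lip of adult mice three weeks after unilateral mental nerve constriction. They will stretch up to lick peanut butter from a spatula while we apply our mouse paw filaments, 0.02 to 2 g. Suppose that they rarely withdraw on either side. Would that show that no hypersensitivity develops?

Solution. It would not. The paw is our strong responder, and the lip of a feeding mouse may be the weak one. If its thresholds exceed 2 g both before and after injury, even a large fall would go unseen. Those other cases call for a different sample or assay, but here stiffer filaments may suffice.

Rats give grounds for suspicion. While they eat from the hand, chin thresholds average about 16–32 g, so filaments must reach 40 g instead of the paw's 15 g. Those forces should not be copied to mice. Step upward in unoperated, feeding mice, within approved limits, until clear flinches bracket three baselines. Include shams and track each side from its own baseline, because in rats a postoperative rise on the uninjured side can pass for hypersensitivity opposite.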